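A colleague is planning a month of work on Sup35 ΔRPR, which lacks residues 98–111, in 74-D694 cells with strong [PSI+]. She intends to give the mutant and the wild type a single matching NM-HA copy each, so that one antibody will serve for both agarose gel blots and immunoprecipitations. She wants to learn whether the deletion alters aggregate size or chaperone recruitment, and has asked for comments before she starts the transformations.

The plan needs one major change, which is to measure size before adding any tracer. ΔRPR slightly enlarges SDS-resistant aggregates, and matching NM-HA abolishes that difference even at one copy from the native promoter. Her blots would make the mutant look normal. I recommend this order.

1. Compare the untagged strains by semi-denaturing agarose electrophoresis at matched Sup35 levels, using anti-Sup35 and independent cultures. Every size claim should rest on this pair.

2. If the shift is small, grow those strains in 3 mM guanidine hydrochloride for 12 hours, wash it out, and count heritable seeds during recovery. This exposes a ΔRPR defect that steady-state counts miss.

3. For immunoprecipitation, integrate full-length Sup35 of the matching allele, with three HA epitopes between M and C. This construct keeps the shift and reveals reduced binding of Hsp104, Ssa1 and Sis1. As it adds a gene copy, she should confirm that it reproduces step 1.

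4. Normalize bound chaperone to aggregated Sup35, since more of the mutant protein stays soluble. Estimate the aggregated fraction as the share that enters an SDS gel after heating at 100°C but not at 53°C.

She will reasonably ask why the fragment hides the difference. The ΔRPR fragment, which has no folded C domain, binds more chaperones than full-length ΔRPR does. That extra binding could make up for poor fragmentation, but the connection has not been established. A shorter subunit might instead alter the mass, packing or growth of the aggregates directly. Running both strains with and without the fragment would display the masking without telling these explanations apart.

She does not need to settle the cause, because both possibilities call for the same design. She should run the untagged gel first and build full-length tagged strains for the binding work.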